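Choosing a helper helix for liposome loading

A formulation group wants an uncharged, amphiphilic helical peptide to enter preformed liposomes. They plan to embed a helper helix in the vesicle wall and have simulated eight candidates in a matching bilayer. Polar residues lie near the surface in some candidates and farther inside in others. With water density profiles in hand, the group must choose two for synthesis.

A bilayer core can lose lipid tails without gaining water. Polar residues at the midplane have this effect, and it eases peptide crossing, so hydration undervalues them. Alongside water, count tail beads within 2.0 nm laterally of each helix and 0.5 nm vertically of the bilayer center. Subtract the mean from that of a fully hydrophobic helix and favor the largest deficits, reserving water for close decisions. Because laboratories report mixed results, recheck the cutoffs for your lipids and compare crossing free energies for the finalists and the wettest candidate before synthesis.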